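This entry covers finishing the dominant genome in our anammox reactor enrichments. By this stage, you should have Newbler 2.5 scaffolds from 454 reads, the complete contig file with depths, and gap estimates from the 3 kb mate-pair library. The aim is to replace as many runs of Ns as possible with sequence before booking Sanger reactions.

Newbler contigs can overlap, and a collapsed repeat's tip often belongs to only one locus.

1. Search each flank's gap-facing 1,000 bases against all contigs with BLASTN to find local overlaps (identity above 95%, E-value below 1e-10).
2. Accept correctly oriented extensions despite mismatching repeat tips, because strict matching loses true bridges. Inspect each, as no tip-length limit is established.
3. Continue until the sides meet, reusing repeats because they occupy several loci.
4. Trim disagreeing tips and keep the unique flank, to avoid importing distant sequence.
5. Merge with overlaps counted once, because concatenation duplicates them.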